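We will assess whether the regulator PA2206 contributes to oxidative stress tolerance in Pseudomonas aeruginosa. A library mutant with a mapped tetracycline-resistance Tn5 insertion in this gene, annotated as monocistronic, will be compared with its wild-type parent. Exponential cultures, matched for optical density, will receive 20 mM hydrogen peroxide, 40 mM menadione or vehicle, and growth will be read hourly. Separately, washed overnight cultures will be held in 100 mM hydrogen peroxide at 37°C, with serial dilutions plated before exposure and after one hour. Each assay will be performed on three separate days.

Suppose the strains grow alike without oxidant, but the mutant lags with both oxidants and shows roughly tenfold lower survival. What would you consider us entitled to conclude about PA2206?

My first question is what these readouts respond to. Optical density measures scattering, and 40 mM menadione will precipitate unless a soluble form is used. That could distort the curves, so I would subtract cell-free blanks. Both strains receive the same material, though, and precipitate cannot explain the peroxide lag or the colony counts.

Survival in peroxide also depends on cell density, because the suspension's catalase destroys the oxidant. A substantially thinner mutant suspension could therefore die faster without being intrinsically more sensitive. Similar untreated growth makes that unlikely, the starting counts would reveal it, and the density-matched growth assay points the same way.

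If PA2206 were irrelevant, could the strain still behave like this? The transposon would have to disturb a neighbour, or a second mutation would have to impair oxidant defence while sparing ordinary growth. A mapped insertion in a monocistronic gene leaves little room for classical polarity. Library strains can carry secondary changes, but one producing this particular phenotype is less likely than the known disruption being responsible. Restoring tolerance with an intact copy would close that remaining gap.

I would conclude that the insertion mutant is more sensitive to both oxidants, with roughly tenfold poorer survival of this peroxide challenge, and that this supports a contribution of PA2206 to oxidative stress tolerance under these conditions. Complementation would make the attribution firm. The results would not identify its target genes or show that the regulator senses oxidants directly.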